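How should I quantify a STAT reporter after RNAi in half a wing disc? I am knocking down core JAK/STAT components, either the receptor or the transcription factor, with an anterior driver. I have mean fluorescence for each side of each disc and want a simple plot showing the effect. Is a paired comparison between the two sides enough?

The side you did not target changes too. In wing discs, JAK/STAT activity restrains production of Unpaired, its own secreted ligand. Deplete Domeless or Stat92E and the anterior makes extra Unpaired that it cannot respond to, while the posterior can. Your paired difference would combine a fall on one side with a rise on the other and credit it all to knockdown.

Collect age-matched discs carrying just the driver and reporter, and use the same microscope settings. Plot two background-corrected values per experimental disc: its anterior over the mean control anterior, and its posterior over the mean control posterior. Expect the first below one and the second above. No reliable fold increase is available, so take that from your own measurements. It can be enough to alter identity, which you can check by looking for loss of mirror and gain of Nubbin.

If you want inhibition without stimulating adjacent cells, change reagents. Dominant-negative Domeless has no intracellular domain but still binds Unpaired, keeping it from spreading. The trade-off is a potentially less complete block.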